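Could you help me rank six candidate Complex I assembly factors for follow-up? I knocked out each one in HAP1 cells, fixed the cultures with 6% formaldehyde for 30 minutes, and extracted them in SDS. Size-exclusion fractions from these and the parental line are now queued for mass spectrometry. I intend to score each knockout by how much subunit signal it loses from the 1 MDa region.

First establish that parental cells have that peak. Complex I projects into the mitochondrial matrix and may remain insufficiently crosslinked even when cytosolic complexes hold. SDS releases unlinked subunits, so expect mostly monomers in every line, which would make your ranking meaningless. Evidence for this is limited, so measure the parental fractions first and divide each subunit's apparent mass by its monomer mass. If the ratios cluster near one while an unfixed, mild-detergent extract shows intact complex, your preparation has dissociated it. In that case, rank the knockouts using native separations.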